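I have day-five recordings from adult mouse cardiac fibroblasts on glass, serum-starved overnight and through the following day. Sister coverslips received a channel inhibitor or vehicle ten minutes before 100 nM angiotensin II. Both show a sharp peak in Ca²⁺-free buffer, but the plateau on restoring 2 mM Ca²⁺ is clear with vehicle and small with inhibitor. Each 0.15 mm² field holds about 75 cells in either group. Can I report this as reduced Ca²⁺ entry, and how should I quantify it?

Yes, the ordinary analysis is appropriate. Weak entry can be a culture artifact when these fibroblasts spend several days growing sparsely on glass and become myofibroblast-like. Your fields, however, contain 75 cells in 0.15 mm², or 500 cells/mm², comfortably above the working target of about 300. The groups share the same density and age, and the vehicle cells retain entry, so you have no reason to alter your plating.

Subtract background and extract a trace from a small region inside each cell. Measure release as the angiotensin II peak above the resting signal. Measure entry as the plateau above the signal just before Ca²⁺ returns, using the same time window throughout. Average the cells on each coverslip, then average coverslips for each treatment within an isolation. Compare inhibitor with vehicle as pairs across independent isolations.

Report both components with confidence intervals. If the plateau is consistently lower while release is preserved, you can conclude that the compound reduces angiotensin II-evoked entry. Which channel it acts on depends on its selectivity.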